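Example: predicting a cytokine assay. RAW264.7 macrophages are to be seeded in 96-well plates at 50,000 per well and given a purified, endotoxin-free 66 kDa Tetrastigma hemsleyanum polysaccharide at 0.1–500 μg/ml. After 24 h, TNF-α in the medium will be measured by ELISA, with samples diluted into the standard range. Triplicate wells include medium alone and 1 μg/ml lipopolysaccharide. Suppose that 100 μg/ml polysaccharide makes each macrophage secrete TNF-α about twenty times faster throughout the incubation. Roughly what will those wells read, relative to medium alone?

RAW264.7 cells can double within the 24 h incubation, and the ELISA measures the whole well's output, so an effect on growth or survival would enter the reading. That effect is small on this scale, however. Activation tends to slow their division, and even complete arrest would lower the average cell number over the day by only roughly a third to a half. Erasing a twentyfold increase would require losing about 95% of the cells early, which is implausible for a purified plant polysaccharide at this dose. Both sets of wells start with equal numbers, and dilution keeps the assay in range. Expect roughly twenty times the medium-only TNF-α concentration, perhaps somewhat less.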